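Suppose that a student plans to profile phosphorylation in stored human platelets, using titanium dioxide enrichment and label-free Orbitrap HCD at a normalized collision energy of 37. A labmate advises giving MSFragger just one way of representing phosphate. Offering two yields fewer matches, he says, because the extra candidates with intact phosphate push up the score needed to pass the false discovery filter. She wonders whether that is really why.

**Which search finds the most?** Searching phosphate solely as labile mass offsets gives roughly 15% more matches here than a hybrid that also keeps the variable modification.

**Is his explanation settled?** No, it is one possibility. Another is that ordinary water loss gets scored as phosphate loss, in which case the additional matches might localize poorly.

**What should she do?** She should drop variable phosphate, enable labile mode and use offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. She should then check site localization separately, for example with PTMProphet.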